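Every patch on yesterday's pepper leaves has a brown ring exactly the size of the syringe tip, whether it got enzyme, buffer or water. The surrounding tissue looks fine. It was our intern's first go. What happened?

Those are almost certainly bruises from pressing the syringe too hard, a very common beginner's mistake. The rings match the tip and appear with water too, so the enzyme isn't responsible.

Have your intern practise with water on spare leaves:

- Water the plants beforehand and give them a few hours of light, so the stomata are open.
- Hold a smooth, needleless 1 mL syringe against the underside, with a fingertip behind it, just firmly enough to seal.
- Push slowly without twisting. If the leaf resists, make a tiny needle nick and infiltrate there, doing the same for every treatment.

Yesterday's patches may still be usable if you score only infiltrated tissue outside the rings. Repeat any important comparisons once water leaves no more than a faint mark overnight.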